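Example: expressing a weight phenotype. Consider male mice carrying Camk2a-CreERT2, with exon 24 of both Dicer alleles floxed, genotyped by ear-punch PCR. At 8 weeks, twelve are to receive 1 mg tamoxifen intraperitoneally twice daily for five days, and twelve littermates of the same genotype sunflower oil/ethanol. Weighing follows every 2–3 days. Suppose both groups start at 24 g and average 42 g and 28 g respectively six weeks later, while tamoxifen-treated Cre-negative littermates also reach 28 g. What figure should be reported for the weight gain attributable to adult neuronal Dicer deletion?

The induced mice gain 18 g and both control groups gain about 4 g, leaving an excess of 14 g. For that figure to mislead, something would have to distort the baseline or add weight only in the induced group.

One candidate is tamoxifen-independent CreERT2 activity, since ear-punch genotyping would not reveal recombination in the brain. If vehicle-treated mice had already lost Dicer in enough neurons to gain weight, the subtraction would understate the effect. However, Cre-negative littermates cannot undergo such leakage, and they also reach 28 g. Hiding a meaningful leak would require tamoxifen to add a matching amount of weight in those mice, an unlikely coincidence. A rise from 24 to 28 g is also ordinary growth for males of this age. Some recombination may occur, but it has no evident effect on this comparison, and the same agreement argues against a lasting effect of tamoxifen itself.

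The possibility that neither control directly tests is an effect of activated Cre independent of Dicer, because only the experimental group has abundant nuclear Cre. Tamoxifen-treated Cre-positive mice with wild-type Dicer would address this. Yet a five-day pulse would have to disrupt energy balance severely to explain much of a 14 g excess. That is far less plausible than an effect of losing microRNA processing in forebrain and hypothalamic neurons, and it does not justify discounting the result.

The figure to report is 14 g of excess weight gain at six weeks, calculated as 18 g minus 4 g. Equivalently, the induced mice are 50% heavier than controls, at 42 g versus 28 g. This should be described as the effect of adult Dicer deletion in Camk2a-expressing neurons in males at that time point.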